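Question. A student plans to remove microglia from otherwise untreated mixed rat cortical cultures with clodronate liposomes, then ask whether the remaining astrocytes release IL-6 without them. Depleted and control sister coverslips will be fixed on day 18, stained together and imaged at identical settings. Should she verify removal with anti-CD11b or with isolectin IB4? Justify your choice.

Model answer. Unequal staining between groups is the obvious worry, but the coverslips are processed together.

The weak point is that absence will be inferred from one probe's silence. A probe that favours one variant goes quiet when that variant goes, whatever else remains. Thus an enzyme knockout can abolish antithrombin binding to the sugar chain heparan sulfate while most of the targeted sulfate modification survives in other motifs.

Here any surviving ramified microglia could go unseen with lectin. Depletion would look complete, and their IL-6 would be credited to astrocytes.

She should use CD11b, which labels both shapes. In these cultures IB4 is suited only to round, activated microglia, because ramified cells can merge with the background. She should titrate OX42 antibody from 1:50 on controls until fine processes show, then count all positive cells in at least ten random fields per culture.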